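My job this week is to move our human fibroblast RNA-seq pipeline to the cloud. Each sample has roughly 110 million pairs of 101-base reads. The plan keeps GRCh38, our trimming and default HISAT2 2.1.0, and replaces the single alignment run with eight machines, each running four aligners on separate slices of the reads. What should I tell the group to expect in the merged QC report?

One process that sees everything is becoming 32 that each see a little. Where software builds up evidence from its input and uses it on later input, the size of the portion becomes a hidden setting, even though the command stays the same.

Here the accumulated evidence is splice sites. That tells me the report may change, but I can't deduce the direction. The known behaviour is that it looks better: a slice reports as unique some reads that a full run calls multimapped. Probably the junctions it never learns would have offered alternative placements more often than they broke ties. The group could easily mistake this for an upgrade.

I'll tell them to expect unique reads up about 2%, secondary alignments down about 11%, and alignment rate up by less than 0.1 percentage point, with no implied gain in accuracy. These sizes rest on thin evidence, so I'll run one representative sample unsplit as well. Matching unique reads by name and mate should show under 1% changing location, and mismatches may rise slightly. Reversed or much larger shifts will need investigating. I'll also propose one multithreaded aligner per machine for all samples, which should roughly halve the gain in unique reads.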